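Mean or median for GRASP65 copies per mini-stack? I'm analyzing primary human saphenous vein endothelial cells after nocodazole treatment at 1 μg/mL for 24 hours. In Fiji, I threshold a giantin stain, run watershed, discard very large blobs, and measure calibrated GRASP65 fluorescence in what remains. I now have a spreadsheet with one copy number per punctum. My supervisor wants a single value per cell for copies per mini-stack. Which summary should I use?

Neither is safe, because your rows probably mix single mini-stacks with pairs. Under these conditions, pairs can make up about half the puncta. At roughly 1.2 μm long, they slip through generous size cutoffs and may survive watershed. The mean then reads about 1.5 times the per-stack value, while the median depends on which group happens to dominate.

Go back to the images, deconvolve them, and rerun the giantin segmentation with watershed off. Export each punctum's long axis in micrometers and its background-subtracted copy number. Add a column containing MAX(1, ROUND(length/0.6, 0)), which estimates the stacks in that row. For each cell, **divide the sum of the copies column by the sum of the stacks column**. Replace 0.6 with your own single-stack length if you can get one by electron microscopy.

Other people's results on this don't all agree, so check yours. Rows scored as one should give a similar answer on their own, and higher-resolution images should show two stacks in long puncta. Give your supervisor the measured share of pairs too, along with the range you get from adjusting the unit length and threshold.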